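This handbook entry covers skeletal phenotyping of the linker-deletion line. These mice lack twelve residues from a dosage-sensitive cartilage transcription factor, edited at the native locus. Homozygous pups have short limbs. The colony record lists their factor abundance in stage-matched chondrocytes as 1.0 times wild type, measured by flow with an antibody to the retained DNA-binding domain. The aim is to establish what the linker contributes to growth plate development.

1. Read the abundance entry before setting up matings. When a deletion raises a factor's level, the additional protein can mask part of its weakness, and deletion-over-null animals are needed to approach normal dosage. This line's value is 1.0, obtained in matched cells with a suitable antibody, so use the standard comparison of homozygotes with wild type.

2. Mate heterozygotes together. About a quarter of the offspring will belong to each required genotype, and littermates share their age and maternal environment. No cross to a null line is needed.

3. Collect limbs on the same postnatal day, and measure bone lengths and growth plate zones blind to genotype. Bones grow quickly at this age, and zone boundaries require judgement.

4. Isolate chondrocytes of equivalent maturity for RNA-seq, keeping each pup as a separate sample. Otherwise, a change in cell composition could look like a change in gene regulation.

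5. Report the differences as the effect of removing the linker. Include the abundance value so that readers can see that protein dosage was matched.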